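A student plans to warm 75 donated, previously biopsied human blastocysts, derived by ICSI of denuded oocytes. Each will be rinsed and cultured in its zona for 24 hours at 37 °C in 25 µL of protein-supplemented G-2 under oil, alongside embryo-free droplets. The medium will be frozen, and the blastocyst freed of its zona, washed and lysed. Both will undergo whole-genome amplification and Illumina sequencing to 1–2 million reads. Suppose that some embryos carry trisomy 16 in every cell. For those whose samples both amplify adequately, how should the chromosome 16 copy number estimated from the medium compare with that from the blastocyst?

Let's start with what each tube contains. The washed, zona-free blastocyst gives us almost purely embryonic DNA, while the medium gives us a little shed DNA plus anything else in the droplet. Diploid contamination therefore won't cancel: if it makes up a fraction f, we read roughly 3 − f copies. To fall to an ambiguous 2.5, we need half the DNA to be foreign.

Could the zona supply that? It is glycoprotein, and the granulosa projections left in it have no nuclei, so they offer essentially no chromosomal DNA. Leftover corona cells or polar bodies could matter in individual droplets. However, these embryos have been denuded, cultured, biopsied, frozen, warmed and rinsed, leaving earlier shed DNA behind, and ICSI excludes bound sperm. Meanwhile, a warmed blastocyst with an opened zona has a full day to release its own DNA.

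The protein supplement may also carry traces of human DNA, but these matter mainly when embryonic yield is poor, and our embryo-free droplets will reveal substantial background.

So we expect both estimates to be near three copies for most adequately amplified pairs. The medium will be noisier because its template is scarce and fragmented, and some droplets will read low through contamination, but the trisomy should usually be evident in both.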